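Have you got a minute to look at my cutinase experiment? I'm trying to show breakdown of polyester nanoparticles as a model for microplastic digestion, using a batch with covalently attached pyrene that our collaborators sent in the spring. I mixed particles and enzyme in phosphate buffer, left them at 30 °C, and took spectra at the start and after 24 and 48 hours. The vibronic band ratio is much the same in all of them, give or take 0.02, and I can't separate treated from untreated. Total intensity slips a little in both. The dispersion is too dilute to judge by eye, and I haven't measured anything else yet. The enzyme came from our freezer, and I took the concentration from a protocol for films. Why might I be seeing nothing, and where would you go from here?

My best bet is that the probe can barely see the digestion. Attaching pyrene through a substituent usually removes much of its vibronic sensitivity to polarity, and the label may stay buried as particles erode. You could also have missed a small, early change. In pyrene end-labelled poly(ester amide) particles, I3/I1 can start water-like, rise about 10% within hours and partly fall back, though your polyester may behave differently. The shared intensity loss is probably bleaching or adsorption to the walls.

The enzyme could also be inactive or underdosed, so check it first with p-nitrophenyl butyrate at 405 nm against a buffer blank, which takes ten minutes. Replace it if it's weak. Otherwise, ask your collaborators which polyester this is. Polycaprolactone should digest readily at 30 °C, but PLA is much slower, and PET generally needs a thermostable cutinase at 60 to 70 °C.

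Next, try roughly 1, 10 and 100 µg/mL enzyme at pH 7.5 to 8, with particle-only and enzyme-only controls, reading every few minutes at first, then hourly. Include an aliquot hydrolysed in warm 0.1 M NaOH and neutralised, to show which way your ratio moves and how far. Follow DLS size and count rate at fixed attenuation, starting with your existing samples, as the count rate can fall while size barely moves.

If alkali removes the scattering without shifting the ratio, and the early readings are flat too, abandon the ratio. If only alkali reduces scattering and your enzyme is active, try warmer conditions or polycaprolactone particles. For direct evidence of breakdown, measure released products by HPLC, or fluorescence passing a 10 kDa spin filter after checking dye recovery.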